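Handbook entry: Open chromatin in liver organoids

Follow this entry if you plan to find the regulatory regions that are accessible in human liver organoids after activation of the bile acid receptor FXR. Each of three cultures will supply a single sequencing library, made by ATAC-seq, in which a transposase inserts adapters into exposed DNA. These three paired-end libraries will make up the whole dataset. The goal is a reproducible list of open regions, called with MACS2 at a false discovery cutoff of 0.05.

Use the ordinary procedure, with one peak call per culture.

Liver FXR work sometimes needs more than that. In one human liver FXR ChIP-seq dataset, supplying unenriched input DNA as a control makes MACS2 report about eight times as many peaks at this cutoff. ChIP projects with an input therefore call peaks with and without it, and examine the additions for the factor's binding motif. That increase depends on a control file being supplied. This design has no control library, so MACS2 will estimate background from each sample's own reads.

1. Trim adapters and align the read pairs to the human genome. Many ATAC-seq fragments are short enough for reads to run into the adapter, which hinders alignment.
2. Keep properly paired, confidently mapped reads, and remove duplicates and mitochondrial reads. Repeated copies exaggerate the evidence for a site, and mitochondrial DNA says nothing about nuclear chromatin.
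3. Review the usual fragment size and transcription start site plots. A nucleosome pattern and clear promoter enrichment show that the preparation worked.
4. Run `macs2 callpeak -t culture1.bam -f BAMPE -g hs -q 0.05 -n culture1`, and repeat for the other cultures. Paired-end mode uses the observed fragment lengths, so you need not supply an estimate. Keep the settings identical so that the lists are comparable.
5. Remove peaks overlapping the blacklist for your genome build, because those regions attract artifactual reads in many experiments.
6. Retain regions found in at least two cultures, since agreement between replicates guards against chance pileups.
7. Annotate nearby genes and record the software version and settings, so that someone else can repeat the work. Describe the regions as accessible, because this assay does not identify which protein occupies them.

Save the resulting list as the project's open chromatin map and proceed with it.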